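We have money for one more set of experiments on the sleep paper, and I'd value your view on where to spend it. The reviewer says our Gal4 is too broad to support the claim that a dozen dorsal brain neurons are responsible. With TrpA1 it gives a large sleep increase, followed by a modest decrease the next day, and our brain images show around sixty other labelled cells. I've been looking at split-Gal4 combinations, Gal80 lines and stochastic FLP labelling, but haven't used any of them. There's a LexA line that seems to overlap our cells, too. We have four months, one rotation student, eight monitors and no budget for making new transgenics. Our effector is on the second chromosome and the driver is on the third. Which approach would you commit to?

I would commit to intersecting your Gal4 with the LexA line, using existing LexAop-FLP and UAS>stop>TrpA1 stocks. This directly tests whether your dozen cells are sufficient. Your current effector won't work for this, so check insertion chromosomes before ordering.

Spend the first month confirming overlap with two reporters, in both brain and ventral nerve cord, while building parents carrying two transgenes each. Allow two months for stocks, leaving time for three runs of 32 flies per genotype, including controls lacking each driver. Stain tested brains and cords, ideally using tagged TrpA1, because FLP also captures developmental expression. Score the increase and next day's decrease separately, as the decrease could come from cord cells. If your Gal4 labels the cord, test your original cross with and without tsh-Gal80 before calling the decrease homeostatic, confirming that it clears the cord but spares your dozen cells.

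If overlap is poor, switch to an existing split-Gal4, which would be my first choice if a clean one already covers your cells. Gal80 subtraction is useful support, but stochastic labelling needs too many dissections.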